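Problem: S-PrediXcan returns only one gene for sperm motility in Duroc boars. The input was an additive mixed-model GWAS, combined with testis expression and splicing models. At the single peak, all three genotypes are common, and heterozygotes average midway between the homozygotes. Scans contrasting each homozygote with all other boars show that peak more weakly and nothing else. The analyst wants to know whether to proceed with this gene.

Proceed with the additive statistics. A short gene list can reflect lost power when alleles affect the trait only in homozygotes. In that case, the better of two recessive codings per variant should go into S-PrediXcan and colocalization, despite the dosage weights. Here, however, heterozygotes are intermediate and the homozygote scans add nothing, so dosage describes the locus well. Run coloc.abf as usual, keep the gene if it passes Bonferroni correction with PP.H4 above 0.8, and confirm that conditioning on the best colocalized variant removes the peak.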